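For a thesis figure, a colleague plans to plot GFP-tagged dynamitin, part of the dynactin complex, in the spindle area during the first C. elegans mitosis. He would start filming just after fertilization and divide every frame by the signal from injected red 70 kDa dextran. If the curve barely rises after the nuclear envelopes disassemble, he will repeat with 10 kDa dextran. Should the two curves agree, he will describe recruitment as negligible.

The curves could agree and both be too low. In early C. elegans embryos, dextran moves into the spindle region and accumulates after envelope breakdown, so dividing by it removes part of the rise he wants to plot. Different sizes accumulate at almost the same time, which makes the repeat unlikely to help.

His green channel already holds a usable baseline. After subtracting background and correcting photobleaching, he should average three circles, 13.6 µm wide, placed in the embryo before the egg and sperm nuclei grow. Each spindle mean, with bright centrosomes masked by 4.09 µm circles, is then divided by that value.

The effort of a second injection is better spent on embryos expressing free GFP. Their highest spindle-to-cytoplasm ratio 2–3.5 minutes after breakdown is the benchmark for dynamitin's ratio at peak intensity.

If an injected reference is essential, he can try polyethylene glycol first. Its suitability has to be shown, by its ratio settling near one and matching a free fluorescent protein in the same embryos. For the thesis, he should plot the curve normalized to early intensity and present the GFP comparison separately.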